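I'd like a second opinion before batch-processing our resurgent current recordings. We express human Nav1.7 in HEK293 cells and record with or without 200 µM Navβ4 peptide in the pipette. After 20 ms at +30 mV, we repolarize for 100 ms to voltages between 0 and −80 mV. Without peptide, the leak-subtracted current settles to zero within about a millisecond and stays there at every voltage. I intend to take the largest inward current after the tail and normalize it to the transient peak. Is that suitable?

Yes, that measurement suits these recordings. Searching the rest of the step becomes misleading when a second inward current builds during repolarization. This happens with Nav1.9, where a sustained component, probably window current, grows over tens of milliseconds even without a blocking particle and can exceed the early resurgent peak. Your peptide-free cells stay at zero throughout that period, so there is no such component for the search to pick up.

Use those cells to decide when the tail and capacitive transient have ended, and apply the same starting time to both groups. In each leak-subtracted sweep, find the largest inward current from that time to the end of the step. Divide it by the same cell's peak transient current and multiply by 100.

Plot the percentage against repolarization voltage, treating each cell as one observation. Run the peptide-free cells through the same script, since their values show how much apparent peak comes from noise alone. You can then process the whole batch as you intended.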